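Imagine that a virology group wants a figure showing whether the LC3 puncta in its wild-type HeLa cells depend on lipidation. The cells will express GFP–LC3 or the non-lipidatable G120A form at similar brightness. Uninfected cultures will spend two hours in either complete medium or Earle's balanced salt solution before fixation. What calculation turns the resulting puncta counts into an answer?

The stimulus is two hours in a salt solution, which is ordinary starvation, and that makes the wild-type comparison sufficient. A diffuse G120A signal misleads in HeLa cells infected with poliovirus, dengue or Zika, where removing ATG5 uncovers puncta that form without lipidation. Starved knockouts uncover no such recruitment, so they are unnecessary for this figure.

Each starved cell's count has two components. One is the background seen in fed cells, including any reporter aggregates, and the other is whatever starvation adds. Background can differ between constructs, so remove it separately for each:

N = mean starved GFP–LC3 count − mean fed GFP–LC3 count.

M = mean starved G120A count − mean fed G120A count.

N measures the response of a protein that can be lipidated, and M measures that of one that cannot. With expression matched, N − M estimates the part of the response that depends on lipidation.

Calculate both for each independent experiment in the wild-type cells as planned. If N is clearly positive and M is near zero, conclude that the starvation-induced puncta depend on lipidation.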